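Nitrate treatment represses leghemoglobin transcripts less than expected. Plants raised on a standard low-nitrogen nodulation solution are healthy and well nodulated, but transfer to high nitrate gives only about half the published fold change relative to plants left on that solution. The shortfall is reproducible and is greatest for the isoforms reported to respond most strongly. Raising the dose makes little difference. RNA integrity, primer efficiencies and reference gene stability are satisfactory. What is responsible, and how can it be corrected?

The likeliest cause is that nitrate in the nodulation solution is already partly repressing the controls. Low-nitrogen recipes often contain 0.5 to 2 mM nitrate, and even 0.5 mM, which permits good nodulation, can lower the starting expression. The most sensitive isoforms would lose the most range, and a higher dose cannot help once treated plants are near their minimum. Check your recipe and whether the published controls were nitrogen-free.

The causes worth considering, in order, are these.

1. The baseline is partly repressed. Raise plants from inoculation on a nitrogen-free solution such as Broughton and Dilworth, or replace the nitrate salts with chloride or sulfate salts to preserve potassium and calcium, and omit any ammonium. Keep controls on it throughout and treat low nitrate as a separate dose. If seedlings need starter nitrogen, give about 0.5 mM for the first week only, then flush thoroughly. Use deionized water and washed, unfertilized substrate.

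2. The harvest is too early. Once the signal is saturated, the decline depends on time rather than dose. Match the published nodule age and exposure, or sample at 1, 2 and 4 days, always at the same hour.

3. The primers amplify more than one isoform. Weakly responding transcripts then mask the strong responders, even with good efficiencies. Sequence the products and, if they are mixed, redesign against the 3' or 5' untranslated regions.

The effect of low nitrate may vary with species and length of exposure, so test it by raising half a batch on your usual solution and half without nitrogen. At four weeks, give half of each group 10 mM potassium nitrate for two days and the remainder matching potassium chloride, using four or five plants per combination. Flushing existing plants and feeding them nitrogen-free for seven to ten days is quicker, but expression may not fully recover. Compare reference-normalized expression across all four groups, since setting each control to one would hide the effect.

If the nitrogen-free controls are about twice as high, or roughly one cycle earlier, while both treated groups reach the same level, the baseline is responsible. If the controls match, test the water and pot drainage for nitrate before moving on to timing and primer specificity.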